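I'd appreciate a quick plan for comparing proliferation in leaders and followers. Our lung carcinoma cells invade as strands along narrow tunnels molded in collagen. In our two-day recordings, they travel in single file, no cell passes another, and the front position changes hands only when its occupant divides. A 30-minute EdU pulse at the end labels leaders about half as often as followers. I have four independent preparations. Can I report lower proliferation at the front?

Yes. EdU can misplace divisions when cells replicate behind the tip and overtake others in G2, although evidence for that is mixed. Your cells never pass each other, so leaders divide in the position where they replicated.

Calculate EdU-positive cells over total cells for leaders and followers in each preparation, and report the paired difference with a confidence interval, using preparations as replicates. As usual, reading this as proliferation assumes similar S-phase lengths, and you can check the conclusion against divisions in your existing recordings.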